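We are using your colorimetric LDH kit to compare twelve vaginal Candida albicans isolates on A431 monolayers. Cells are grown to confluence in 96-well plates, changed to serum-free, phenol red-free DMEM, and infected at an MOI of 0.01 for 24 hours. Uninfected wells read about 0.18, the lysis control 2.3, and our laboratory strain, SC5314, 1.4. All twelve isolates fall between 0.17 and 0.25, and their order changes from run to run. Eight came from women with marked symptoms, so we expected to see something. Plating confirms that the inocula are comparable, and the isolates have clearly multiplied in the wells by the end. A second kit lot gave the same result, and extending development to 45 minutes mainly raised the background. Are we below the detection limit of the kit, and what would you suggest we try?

Your controls show that the kit is working. The likeliest cause is the DMEM. Damage depends on hyphae and their toxin, candidalysin, and most vaginal isolates filament poorly in DMEM, while the unusually aggressive SC5314 still manages. Their changing order is noise.

Pilot a few isolates alongside SC5314 in serum-free, phenol red-free RPMI-1640, using it for both the medium change and the inoculum. Keep your MOI of 0.01 for 24 hours and standard development period. Check that uninfected cells tolerate it, and compare morphology with SC5314 at 4 and 24 hours. Expect readings above background but well below SC5314, even for isolates from symptomatic women, since symptoms largely reflect inflammation.

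If that fails, test MOIs of 0.1, 1 and 5 for 24 and 48 hours, with uninfected and lysis controls for each time, or try a vagina-simulating medium. If LDH stays flat, report low cytotoxicity in this model and compare adhesion and invasion instead. IL-1α and IL-8 release also depend on candidalysin, so may stay flat too.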